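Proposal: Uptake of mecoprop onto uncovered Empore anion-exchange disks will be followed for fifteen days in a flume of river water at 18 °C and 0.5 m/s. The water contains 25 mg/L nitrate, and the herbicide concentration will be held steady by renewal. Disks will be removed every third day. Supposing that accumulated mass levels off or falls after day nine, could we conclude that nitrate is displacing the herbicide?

Review: The inference rests wholly on the collectors that have been exposed longest without protection. When a material ages during an experiment, its decline can pass for a slow chemical effect, since both grow with elapsed time.

From about day seven in these conditions, bare disks can lose structural integrity and become difficult to process, for reasons still undetermined. Your points at days 9, 12 and 15 would all be suspect. An ordinary approach to equilibrium also flattens the curve. You could therefore blame nitrate when it had done nothing. Competition on these disks is untested, and this design wouldn't test it.

Restrict bare disks to screening over one to four days, and run this series behind 0.2 µm polyethersulfone membranes, logging the state of every disk on removal. Curvature alone will still not implicate nitrate, because covered disks can reach half of equilibrium in as little as six days. Run the covered assembly in the same water with and without added nitrate, fit M(t) = M∞(1 − exp(−kt)) to each series, and claim competition only if the addition lowers uptake by more than the replicate scatter can explain.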